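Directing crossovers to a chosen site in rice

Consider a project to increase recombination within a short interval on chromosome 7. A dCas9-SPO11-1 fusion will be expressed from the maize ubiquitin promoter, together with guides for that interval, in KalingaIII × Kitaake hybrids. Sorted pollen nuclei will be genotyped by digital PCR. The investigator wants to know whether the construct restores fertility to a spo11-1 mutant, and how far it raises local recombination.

A raw ratio can understate stimulation, because false recombinants can rival real ones over short intervals. Type mixed parental pollen in every experiment, and use its recombinant frequency as background: fold change = (test − background)/(wild type − background).

Shortening the construct with cDNA is also costly. In Kitaake under this promoter, the cDNA fusion leaves the mutant sterile, whereas the intron-containing fusion restores nearly normal fertility. Because findings differ among laboratories, verify rescue and background in your own material. Build from genomic SPO11-1 and report the corrected ratio.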